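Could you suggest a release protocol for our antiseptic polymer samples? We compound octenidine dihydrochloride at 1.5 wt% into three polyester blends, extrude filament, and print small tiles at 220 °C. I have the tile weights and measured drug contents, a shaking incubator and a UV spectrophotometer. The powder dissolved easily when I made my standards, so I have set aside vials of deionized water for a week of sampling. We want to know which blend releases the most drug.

First give some powder your full extrusion and printing heat treatment, then measure its solubility at 37 °C in water and in 2 wt% Tween 20. Heating near 220 °C can leave octenidine active but poorly water-soluble, so water could make all three blends look equally unproductive.

Start your release test in the Tween solution (20 g plus 980 g water), keeping volume ≥ 3 × drug load / heated-drug solubility. Evidence for this effect is limited, so run water alongside. Tween shows what can come out, but probably overstates delivery to tissue.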